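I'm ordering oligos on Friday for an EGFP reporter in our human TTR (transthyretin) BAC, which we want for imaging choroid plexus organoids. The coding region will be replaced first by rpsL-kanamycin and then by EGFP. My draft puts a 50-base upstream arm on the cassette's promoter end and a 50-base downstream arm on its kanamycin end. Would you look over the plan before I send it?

Reverse the cassette before ordering. Your draft points it along TTR, where that orientation fails to give stable intermediates and the opposite works. Its own promoter and later removal don't help, because E. coli must first maintain the BAC. Follow your upstream arm with the reverse complement of the cassette's last 24 bases. Follow the reverse-complemented downstream arm with its first 24. Confirm the digest after retransformation and regrowth, then insert EGFP along TTR. The evidence is limited to this locus, so try both orientations at untested ones.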